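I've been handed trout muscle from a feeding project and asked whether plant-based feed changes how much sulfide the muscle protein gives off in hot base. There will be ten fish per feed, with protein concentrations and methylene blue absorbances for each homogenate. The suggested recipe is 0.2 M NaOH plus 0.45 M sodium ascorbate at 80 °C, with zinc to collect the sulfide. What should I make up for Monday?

A rushed run could make these fish look poor in releasable sulfur when the recipe was to blame. With bovine albumin, that ascorbate and NaOH mixture recovers far less than NaOH alone. The mechanism is uncertain, and the effect isn't established for trout, but why risk it? Tissues release sulfide in hot alkali with no reductant.

I'll take 50 µL of homogenate containing about 0.5 mg of protein and add 100 µL of 0.4 M trisodium phosphate, which gives steadier albumin results than NaOH. Next come 50 µL of 0.5 M SDS, purely as insurance against precipitation, and 15 µL of 10% zinc acetate. Zinc must precede the heat, or I should expect only about a fifth of the signal. After 45 minutes capped at 95 °C, I'll collect and wash the pellets and develop the colour alongside blanks and standards.

Ordinary disulfides may count towards the total, so I'll compare feeds in terms of alkali-labile sulfur. For Monday I'm making phosphate, SDS and zinc, and skipping ascorbate.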